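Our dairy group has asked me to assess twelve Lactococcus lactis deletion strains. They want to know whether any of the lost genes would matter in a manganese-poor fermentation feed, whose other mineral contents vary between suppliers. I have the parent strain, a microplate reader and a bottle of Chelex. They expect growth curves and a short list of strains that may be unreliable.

The costly mistake would be to pass a strain that later struggles. If I restore every metal but manganese, I could do exactly that, because a mere 1 µM iron can cover up poor tolerance of manganese shortage. That recipe would answer the question only for iron-rich feed. I need manganese, iron and zinc all absent at the outset.

I'll start with RPMI containing 1% casamino acids, treat it with Chelex, and return only 1 mM MgCl₂ and 100 µM CaCl₂. The overnight cultures go in this medium too, so the cells don't arrive loaded with metal. From there I'll dilute 1:100 into the plain medium, three separate supplements of 1 µM manganese, iron or zinc, and a replete control containing all three.

Lactococci are fastidious, so a pilot comes first, ideally with a known sensitive mutant beside the parent. The parent alone can't tell me whether a defect is being hidden. If it hardly grows, I'll find the smallest supplement that gives a measurable curve and make sure the sensitive mutant still lags.

My score is R = strain OD / parent OD, with blanks subtracted and readings taken before the plateau. I'll flag any strain below one in plain medium that manganese brings closer to one. It stays flagged if iron also helps.

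I can't yet call that a manganese defect, having withheld three metals. I'll check that calprotectin reproduces it and that a variant unable to bind manganese doesn't. Cellular manganese measurements and a starvation reporter will then help separate uptake from demand, since normal content with a stronger signal points to greater demand.

Finally, I'll repeat with lactose, glucose and oxidative stress, because the outcome can depend on carbon source and stress. The evidence for masking comes from one staphylococcal gene, so I'll rely on my own iron wells to judge it in Lactococcus.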